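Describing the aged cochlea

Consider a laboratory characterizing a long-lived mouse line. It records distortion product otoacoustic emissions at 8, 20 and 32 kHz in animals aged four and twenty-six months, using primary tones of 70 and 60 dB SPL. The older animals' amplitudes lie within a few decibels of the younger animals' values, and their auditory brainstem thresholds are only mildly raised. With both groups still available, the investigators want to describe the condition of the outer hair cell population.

The usual approach treats steady emissions as evidence that few cells have died, but this can overstate survival two- to fourfold. The reason is unsettled. Survivors may sustain the response, healthier basal cells may contribute at high stimulus levels, or the frequency map may be imperfect. Because well-hearing mice can lose apical cells first, low and middle frequencies may be especially deceptive.

Survival therefore needs its own measurement. Prepare whole mounts from the recorded ears and label them with phalloidin and a myosin VI antibody. Sample from apex to base, noting distances and including every place to be described. Tally outer and inner hair cells separately over 100 micrometer stretches, with extra fields in patchy areas. At each place, divide old density by the mean young density for the same line and multiply by 100. Where counts and emissions conflict, recheck the map and nearby fields, then accept confirmed counts.

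Evidence for the size of this error is confined to aging males of one strain, and no formula converts amplitude into cell number.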